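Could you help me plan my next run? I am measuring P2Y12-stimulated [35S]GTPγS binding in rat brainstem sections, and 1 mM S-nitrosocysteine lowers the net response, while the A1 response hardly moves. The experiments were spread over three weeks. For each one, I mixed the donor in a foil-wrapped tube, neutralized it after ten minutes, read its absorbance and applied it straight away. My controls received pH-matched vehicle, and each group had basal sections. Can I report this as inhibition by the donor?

Yes, you can. Inhibition becomes misleading when S-nitrosocysteine has stood in light and air, because the decomposed solution can suppress receptor responses generally. Yours went onto the sections as soon as it was made, so the three-week span is irrelevant and you need no aged-stock group. Report each net response as a percentage of the control net response. In the next run, proceed to the usual mechanism tests by adding 1 mM dithiothreitol during labeling and comparing fresh S-nitrosoglutathione with nitroprusside and 8-bromo-cGMP.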